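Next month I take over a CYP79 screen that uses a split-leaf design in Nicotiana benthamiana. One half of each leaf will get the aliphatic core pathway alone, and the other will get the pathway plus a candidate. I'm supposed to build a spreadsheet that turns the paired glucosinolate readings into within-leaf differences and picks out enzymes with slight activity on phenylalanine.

Only one half of each leaf gets a CYP79, so pairing doesn't guarantee equal backgrounds. An active CYP79 can eliminate the trace benzyl glucosinolate where it is expressed, and my difference column could then cancel a real minor activity.

A significant excess still counts, but matching halves are unresolved, since the candidate's signal might be all host or all enzyme. I'll add halves with CYP79D2, which doesn't use phenylalanine, at the same downstream doses. My spreadsheet will name the pathway, display unsubtracted readings beside both controls, and flag matches for a direct assay.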